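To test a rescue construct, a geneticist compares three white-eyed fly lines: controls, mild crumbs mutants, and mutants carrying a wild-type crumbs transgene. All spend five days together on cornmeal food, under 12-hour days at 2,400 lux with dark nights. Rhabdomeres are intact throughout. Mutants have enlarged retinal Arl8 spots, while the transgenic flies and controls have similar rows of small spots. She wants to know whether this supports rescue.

**1. What would hastily dismissing the normal-looking spots get wrong?**

It would discard valid evidence of rescue. False resemblance is a concern when dim days fail to bring out the defect, or when constant light makes controls cluster too.

**2. Does that concern apply here?**

No. These flies received 2,400-lux days with dark nights, and the unrescued mutants display the defect.

**3. How should she proceed?**

She should keep her conditions, normalize spot sizes to the control mean, and compare lines using flies as replicates. The straightforward reading of rescue holds.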